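A broken gene, wbbL, keeps E. coli K-12 from making its O-antigen surface sugar. The strain therefore looks like an empty workshop for attaching foreign sugars to proteins. However, its remaining O-antigen genes can leave most of the protein unmodified, possibly by diverting precursors, and the foreign pathway gets the blame.

In C. elegans, a transgene that lets light stimulate the egg-laying neurons sometimes deforms them when present in two copies. Nobody knows why. A mutant that is more vulnerable than its control could lay fewer eggs and be wrongly assigned a signaling defect. The mechanisms need not be alike for the pattern to hold: a background chosen for convenience takes part in the result.

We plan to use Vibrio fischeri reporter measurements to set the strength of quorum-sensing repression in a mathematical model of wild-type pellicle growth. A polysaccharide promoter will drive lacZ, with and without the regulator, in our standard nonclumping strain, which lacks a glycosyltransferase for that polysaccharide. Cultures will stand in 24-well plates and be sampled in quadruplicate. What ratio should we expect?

The number will come from a modified stock but be applied to normal cells, so anything the modification contributes will travel with it. Our strain resembles K-12 in carrying a half-dismantled sugar pathway. It resembles the worms in that giving both groups the same modification does not guarantee equal consequences.

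Neither analogy supplies a ratio. For one V. fischeri regulator and promoter, expect about twofold in static cultures lacking the glycosyltransferase, and close to no change with the pathway intact. The model could thus acquire a brake that real pellicles hardly use.

The matrix deletion can itself change how the regulator affects the promoter, possibly through feedback or stress, so obtain the parameter as follows.

1. Put the same reporter in wild type, regulator mutant, matrix mutant and double mutant.
2. Grow all four together without shaking.
3. Homogenize entire wells and compare aliquots. If clumps remain, lyse thoroughly and normalize all strains to protein.
4. Record the fold change and absolute difference in each background.
5. Enter the intact pair's value in the model.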